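Read quickly, a polymerase's rate curve for slow mismatch extension suggests weak nucleotide binding. But equating its midpoint with affinity presupposes a simple binding scheme. Binding can be much tighter, possibly because a second nucleotide keeps raising the rate.

Likewise, gene-knockdown screens of different durations can yield false hits when log changes in abundance are presumed proportional to generations. Why proportionality fails is unsettled. In each case, an untested premise distorts the reported quantity.

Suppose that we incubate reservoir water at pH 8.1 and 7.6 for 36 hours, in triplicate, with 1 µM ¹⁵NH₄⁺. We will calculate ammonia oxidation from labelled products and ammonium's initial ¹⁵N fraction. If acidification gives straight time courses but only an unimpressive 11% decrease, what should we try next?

Look for the input treated as constant, since its error passes into the output.

| Case | Imposed | Distorted |
|---|---|---|
| Polymerase | Simple binding | Affinity |
| Screen | Proportional change | Gene effects |
| Reservoir | Unchanging label fraction | Oxidation rate |

Regenerated ammonium dilutes the label, lowering apparent rates. Greater dilution at low pH would imitate inhibition.

An 11% decrease, however linear and repeatable, is therefore inconclusive. Such decreases can disappear with nitrite labelling, and dilution is the probable, though unproven, explanation. Next, repeat both treatments alongside bottles containing 1 µM ¹⁵NO₂⁻, matching total ammonium and nitrite additions. Estimate oxidation from the supply of unlabelled nitrite, allowing for its conversion to nitrate. If possible, also track ammonium's fraction and recalculate with its time average.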